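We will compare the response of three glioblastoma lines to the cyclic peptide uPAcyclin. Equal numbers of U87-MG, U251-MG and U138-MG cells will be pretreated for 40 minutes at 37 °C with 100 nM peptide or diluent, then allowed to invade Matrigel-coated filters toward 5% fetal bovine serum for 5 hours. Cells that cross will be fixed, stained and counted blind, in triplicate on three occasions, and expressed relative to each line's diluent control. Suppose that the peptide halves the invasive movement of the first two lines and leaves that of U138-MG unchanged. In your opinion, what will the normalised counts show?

I start with what the count measures, which is the number of cells that attach, get through the Matrigel and reach the underside of the filter in five hours. The three lines may differ considerably in basal invasiveness and in how they respond to serum, but dividing each by its own diluent control removes those differences of scale.

Could the peptide lower the count by slowing division or killing cells, so that I overestimate its effect on movement? These lines take roughly a day or more to double. Even with a 24-hour doubling time, control numbers would rise by only about 15% in five hours, so complete and immediate arrest would lower the treated count by about 13%. Partial slowing would contribute a few percent. To mimic a halving through toxicity, 100 nM peptide would have to kill or disable about half the cells in under six hours, and nothing here suggests such an acute effect. Neither mechanism is likely to shift the ratios much.

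I also wonder whether five hours lets enough cells through. It is short for an invasion assay, and a thick gel could leave very low counts. However, these are motile cells moving toward a strong attractant, and a thin coating should give countable numbers, which the diluent filters will confirm directly. The short interval also helps, because the controls are unlikely to plateau and let slowed cells catch up.

I therefore expect U87-MG and U251-MG each to give about 50% of their diluent controls, and U138-MG to stay near 100%, with ordinary scatter around those values. The raw counts may differ between lines, but the normalised counts should show two responsive lines and one unresponsive line, and the reductions can reasonably be read as inhibited invasion.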